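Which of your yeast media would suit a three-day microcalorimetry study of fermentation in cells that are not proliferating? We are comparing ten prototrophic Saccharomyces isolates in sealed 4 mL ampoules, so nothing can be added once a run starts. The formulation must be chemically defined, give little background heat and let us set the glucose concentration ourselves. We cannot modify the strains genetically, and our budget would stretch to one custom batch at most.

Yeast Nitrogen Base without amino acids and without ammonium sulfate is the best starting point. Use a glucose-free version at 1.7 g/L. It is defined, gives little background heat and arrests prototrophs by nitrogen starvation, so you should not need a custom batch. Add your glucose, buffer with about 50 mM MES at pH 5.5 to 6, and filter sterilize.

Wash the cells and starve them in this medium with glucose until counts level off, usually overnight, because stored nitrogen supports residual division. Then resuspend in fresh medium, run a cell-free reference, and compare counts and glucose before and after.

Try 1 mL per ampoule with 20 g/L glucose and five to ten million cells. Complete fermentation would add roughly 1.5 to 2 bar of carbon dioxide, so check the ampoule rating first.

The main limitation is that nitrogen-starved yeast degrade their sugar transporters, so heat output can fall substantially with glucose still present, and your ranking may partly reflect starvation tolerance. Pilot two or three isolates for the full 72 hours. If glucose runs out, use fewer cells. If the signal fades too far with glucose remaining, test a phosphate-free version containing ammonium, which leaves nitrogen available for protein replacement but takes longer to arrest growth. Save your custom batch for that, once a small homemade trial shows an advantage.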